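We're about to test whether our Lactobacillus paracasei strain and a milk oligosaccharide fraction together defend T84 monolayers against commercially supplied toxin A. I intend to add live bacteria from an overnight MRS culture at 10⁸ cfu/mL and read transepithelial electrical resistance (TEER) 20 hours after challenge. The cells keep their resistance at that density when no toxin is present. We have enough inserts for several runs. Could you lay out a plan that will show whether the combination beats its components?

Start near 10⁵ cfu/mL and titrate tenfold with toxin present. Synergy can peak at a low inoculum and vanish above 10⁷, so your planned dose could hide it. Your toxin-free readings offer no assurance, because an overdose may show only under challenge. Growth may be part of the explanation, since oligosaccharides help small inocula reach densities that large ones reach anyway.

1. Wash the bacteria, because MRS itself protects. Use 20% MRS separately as your positive reference.
2. Find the amount of your toxin batch that leaves about 20% of baseline TEER at 20 hours.
3. Pick an oligosaccharide concentration giving under 10% protection alone. Try 5 mg/mL first.
4. Prepare tenfold steps from 10³ to 10⁸ cfu/mL, with and without oligosaccharides. Include oligosaccharide-only and toxin-only wells.
5. Read baseline TEER, put treatments directly on the monolayer, and add toxin two hours later.
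6. At readout, calculate R as final TEER divided by baseline. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin), with all three conditions receiving toxin.
7. Choose the inoculum where combined protection most exceeds the sum of the separate effects. Don't use the optimum for bacteria alone, which can be a hundredfold higher.
8. Extend the series if the peak falls at either end, and confirm it in an independent run.
9. Record final counts, pH and epithelial viability. Check specificity with killed bacteria plus oligosaccharides, live bacteria plus lactose, and medium matched for pH with lactic acid.

Don't reject a dose because the medium turns yellow. Protective cultures can reach about pH 5, and extra buffering might weaken the effect.

The evidence for this dose curve is limited to one strain and cell line, and some pairings don't protect at all. Let your own titration decide the final dose.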